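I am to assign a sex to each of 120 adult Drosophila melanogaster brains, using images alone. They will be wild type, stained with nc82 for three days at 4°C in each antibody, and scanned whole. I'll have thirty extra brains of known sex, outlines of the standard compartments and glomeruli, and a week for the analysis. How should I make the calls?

Poor antibody penetration would be most people's first concern, but those incubations are long enough for even staining.

What makes me pause is the set of ready-made outlines. They would reduce each territory to one number, whether or not its contents behave alike, and a large local change then shrinks into a small general one. I remember that a bacterial growth rate can hide a metal's effects, because changes in maximal rate and nutrient affinity offset each other within it.

Here the male-enlarged tissue straddles the standard borders, so every outline mixes it with tissue that differs little. I would dismiss the protocerebrum, fall back on the DA1 glomerulus, and perhaps settle for 85% accuracy.

Where to look is something I have to take from known anatomy. The arch, ring and lateral junction give a stronger signal than the glomeruli, and I don't need registration to see them. With half the known brains, I'll compare raw slices at matching depths. Males have an expanded ring around the mushroom body peduncle, a thicker arch above the central complex, a larger junction where these meet, and a larger pars intercerebralis region. I'll test myself blind on the other half, expecting close to 100%, and then score all 120 on those features, consulting DA1 last.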